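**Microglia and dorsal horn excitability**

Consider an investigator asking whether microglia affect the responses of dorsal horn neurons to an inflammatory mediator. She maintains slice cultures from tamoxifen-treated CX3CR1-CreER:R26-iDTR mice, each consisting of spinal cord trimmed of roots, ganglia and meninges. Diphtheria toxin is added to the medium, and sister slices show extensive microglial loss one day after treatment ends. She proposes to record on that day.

In this mouse line, systemic toxin kills dorsal root ganglion macrophages as well as microglia, even three weeks after tamoxifen. Pain testing in whole animals is therefore deferred until three days after dosing ends, when ganglion counts have recovered and spinal counts remain low. These cultures, however, contain no ganglia and first meet the toxin in the dish. Loss of ganglion macrophages cannot influence the recordings. The investigator should record on day 1 as proposed, comparing her slices with identically treated slices that lack the toxin receptor.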